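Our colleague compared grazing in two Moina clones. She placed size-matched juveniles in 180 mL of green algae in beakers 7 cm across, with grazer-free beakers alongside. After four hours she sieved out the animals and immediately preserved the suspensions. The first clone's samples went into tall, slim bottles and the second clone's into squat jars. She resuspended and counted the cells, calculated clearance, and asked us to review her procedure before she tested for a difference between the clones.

Her procedure is sound, and she can run the test as planned.

Container shape matters when cladocerans feed in water of different proportions. At equal volume, a greater depth relative to diameter makes them rest more, swim more slowly and clear less water, even when oxygen and control algal densities match. Had one clone grazed in the bottles and the other in the jars, shape could have passed for a clonal difference.

Here, however, all feeding took place in 180 mL in 7 cm beakers. The water was about 4.7 cm deep, giving both clones a depth-to-diameter ratio of about 0.67. The bottles and jars held only preserved algae, so they could not have influenced grazing.

She should keep her usual calculation, V × ln(Cc/Cg)/(Nt), where V is 180 mL, Cc and Cg are the final control and grazed densities, N is the number of animals, and t is four hours. She can then compare the clone means with each beaker as one replicate and report the difference with its confidence interval.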